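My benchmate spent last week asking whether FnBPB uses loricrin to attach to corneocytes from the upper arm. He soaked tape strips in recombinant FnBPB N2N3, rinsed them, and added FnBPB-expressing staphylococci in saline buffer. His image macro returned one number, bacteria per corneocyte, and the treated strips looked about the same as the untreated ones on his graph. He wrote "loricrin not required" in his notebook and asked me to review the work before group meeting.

Repeat the block with ClfB N2N3, which also binds loricrin, before keeping that conclusion. FnBPB can promote aggregation, so your pretreatment may have replaced loricrin sites with FnBPB sites that the bacteria grip equally well. Having added no zinc does not exclude this.

Run buffer, FnBPB and nonbinding ClfA alongside, with every protein at 6 µM. Open the images and measure the share of bacteria in aggregates, which your macro misses. A fall with ClfB but not ClfA points to common ligands. New aggregates with FnBPB would fit bridging, though demonstrating it requires a separate capture assay.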